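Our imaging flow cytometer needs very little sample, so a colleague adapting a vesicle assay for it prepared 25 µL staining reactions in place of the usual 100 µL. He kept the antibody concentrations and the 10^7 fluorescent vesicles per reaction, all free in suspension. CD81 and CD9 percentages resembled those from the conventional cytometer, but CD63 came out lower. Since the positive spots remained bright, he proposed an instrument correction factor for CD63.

A correction factor is premature because the staining changed along with the instrument. Quartering the reaction can leave roughly a quarter as many CD63 positives, even with steady brightness and normal CD81 and CD9. Twice the antibody may not restore them. He should run 25 and 100 µL reactions on the imaging instrument, varying concentration and vesicle input for each marker, and choose conditions where more volume, more antibody and fewer vesicles add no positivity above isotype. To keep small reactions, he can try quartering the vesicles too, confirming agreement with 100 µL.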